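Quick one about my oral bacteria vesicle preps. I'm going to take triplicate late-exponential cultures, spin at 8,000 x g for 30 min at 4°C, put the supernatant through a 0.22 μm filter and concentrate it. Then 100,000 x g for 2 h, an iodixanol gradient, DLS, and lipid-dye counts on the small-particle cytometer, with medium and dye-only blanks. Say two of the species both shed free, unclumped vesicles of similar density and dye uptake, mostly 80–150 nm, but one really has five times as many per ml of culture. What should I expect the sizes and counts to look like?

The first possible loss is your clearing spin. Assuming a density excess of roughly 0.1 g/ml in cold medium, Stokes' law has a 100 nm vesicle moving about 5 mm in 30 minutes, and a 150 nm one about 12 mm. Over a 5–10 cm path, you might lose roughly 5–20%, slightly favouring larger vesicles. Your ultracentrifugation delivers 50 times that sedimentation, enough to collect most of them. Since both species' vesicles are unclumped and similar in size and density, these losses, like those on the filter, should largely cancel in the ratio.

The cytometer could compress the difference if several vesicles cross the beam together or dye runs short. That is easily avoided by keeping dye in excess and counting where a dilution series gives proportional event rates with steady brightness.

You should see similar sizes for both species and about a fivefold difference in blank-subtracted counts per ml of original culture. DLS will probably peak around 110–150 nm, because it weights larger particles more heavily. Absolute counts will fall below the true numbers through handling losses and missed dim vesicles, but the ratio should hold.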